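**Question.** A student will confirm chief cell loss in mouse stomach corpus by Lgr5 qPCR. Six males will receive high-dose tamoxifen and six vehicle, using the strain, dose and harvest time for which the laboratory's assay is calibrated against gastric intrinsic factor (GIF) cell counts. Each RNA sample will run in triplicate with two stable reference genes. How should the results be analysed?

**Model answer.** The analysis treats one transcript as a measure of a population after injury. This misleads when other cells express enough of it to replace the lost signal. After three daily diphtheria toxin doses in Lgr5-DTR mice, survivors apparently can do so, although laboratories' results are mixed and users of that model should check by GIF staining.

Here, however, the injury is high-dose tamoxifen, after which bulk Lgr5 does fall, and the assay is calibrated against independent counts under these very conditions. The usual analysis applies.

Average the triplicates, then subtract the mean reference Ct from the Lgr5 Ct for each mouse. Compare these ΔCt values between groups, with six biological replicates each, and report the fold change with its confidence interval.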